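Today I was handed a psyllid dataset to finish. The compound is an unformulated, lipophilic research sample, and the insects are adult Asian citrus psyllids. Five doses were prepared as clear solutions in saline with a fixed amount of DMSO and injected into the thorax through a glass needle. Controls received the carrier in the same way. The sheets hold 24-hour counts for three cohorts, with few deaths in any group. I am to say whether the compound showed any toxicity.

A greasy compound that dissolves well and kills nothing makes me think about delivery. When such a compound is applied as a surface droplet or leaf residue, solvent alone can make it look inactive, and I would want 0.01% Tween-80 in all doses and controls before believing the result. That concern depends on the compound having to cross the waxy cuticle. These doses went through a needle into the thorax, so they were already past it. I have no reason to repeat the work with surfactant, and I will analyze it in the ordinary way.

First, I will verify the doses from the preparation records. Concentration in mg/mL multiplied by injected volume in nL gives ng per insect.

Second, I will work out control mortality for each cohort. I want it below 10%, because needle injury or the carrier could otherwise obscure a modest effect. Any cohort that misses that standard will need repeating.

Third, I will correct each treated group using (T − C)/(1 − C), with T as its proportion dead and C as the proportion dead among that cohort's controls. Slightly negative values would just reflect chance variation around zero.

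Fourth, I will plot mortality against log dose, with confidence intervals, and look for a rise that is consistent across cohorts. An LD50 is worth fitting only if the response spans the halfway point. With so few deaths, I expect to report it as greater than the highest dose, without extrapolating.

Finally, I will write down the route, carrier, injection volume, dose range, insect numbers and scoring time. If the treated groups are indistinguishable from the controls, my conclusion will be that the compound caused no detectable mortality within 24 hours of injection at the doses tested. That answers the question I was given, and I can send it as soon as the arithmetic is checked.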